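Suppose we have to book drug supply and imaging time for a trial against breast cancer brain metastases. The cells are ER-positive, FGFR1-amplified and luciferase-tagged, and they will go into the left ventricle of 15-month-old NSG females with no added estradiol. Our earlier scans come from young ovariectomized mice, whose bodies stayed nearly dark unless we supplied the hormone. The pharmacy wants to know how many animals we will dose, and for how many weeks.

Before you answer, ask what will take these mice off study. You might say brain disease alone, since the young bodies stayed clear. But the estradiol requirement you measured belongs to those cells in a young host. Past a year of age, a mouse can support such a line throughout the body without supplementation, even with her ovaries removed.

So assume that most or all will develop extracranial tumors. Brain lesions may need several months, and systemic burden may force euthanasia first. Your dosing window runs from detectable brain disease to the earliest humane endpoint at any site.

Measure that window in an aged pilot, reading head and body separately, and check drug tolerability while you are there. You need the pilot because the evidence covers very few lines.

Then divide the number of affected survivors you want by survival times incidence. With provisional values of 0.65 and 0.8, twenty injections yield about ten. Increase that if body disease removes animals too early, and only then call the pharmacy.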